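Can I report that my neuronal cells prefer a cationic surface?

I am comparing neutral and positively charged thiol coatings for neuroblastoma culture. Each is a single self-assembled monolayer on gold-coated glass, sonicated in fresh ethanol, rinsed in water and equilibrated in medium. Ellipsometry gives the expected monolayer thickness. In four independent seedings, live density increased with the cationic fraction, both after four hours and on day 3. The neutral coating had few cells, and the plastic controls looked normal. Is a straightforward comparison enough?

Most people would start by plotting live density against cationic fraction and running an ANOVA, and that is the right choice here.

Sparse cells on a neutral material can be misleading when the material is a cast hydrogel, such as a thiol–acrylate disc, that has only been rinsed. Its interior can probably retain unbound polymer or solvent that hinders colonization, while strong charge masks the effect. Those gels should be dialyzed for several days and compared with rinsed ones.

Your coating is one molecule thick and sits on solid gold and glass. It has no swollen interior to store such material, and the thickness measurement agrees with that. Days of dialysis would have no reservoir to empty.

Average your fields to get one density per coating per seeding, include seeding as a block in the analysis, and give the differences with confidence intervals. Present the early counts as attachment and the day 3 counts as attachment plus subsequent growth and survival. If the analysis supports the trend, report that these cells favor the cationic monolayers in your medium.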